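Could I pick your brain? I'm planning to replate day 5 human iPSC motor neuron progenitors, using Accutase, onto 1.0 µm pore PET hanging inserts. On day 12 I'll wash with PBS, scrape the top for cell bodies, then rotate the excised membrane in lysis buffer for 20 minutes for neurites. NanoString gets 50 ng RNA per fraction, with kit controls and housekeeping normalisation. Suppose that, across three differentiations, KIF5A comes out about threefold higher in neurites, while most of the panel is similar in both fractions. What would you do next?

My first thought is what else ends up in the membrane lysate. Nuclei are very unlikely to squeeze through 1.0 µm pores, even in freshly dissociated progenitors. However, the buffer extracts both faces, so anything left or smeared by scraping joins your neurites. Cell bodies are RNA-rich, so modest carryover could help flatten the panel. But it would pull KIF5A towards a ratio of one. To create threefold enrichment, the residue would have to be an unusually KIF5A-rich population that otherwise matched the top fraction, which seems unlikely.

I also wondered about normalisation, since housekeeping transcripts needn't distribute evenly. If they were threefold depleted in neurites, though, most of the panel would rise too. General RNA loss on the PET or during the 20 minutes in denaturing buffer shouldn't single out KIF5A either.

I'd therefore read this as real relative enrichment of KIF5A mRNA in neurites. Next I'd do single-molecule FISH on intact day 12 cultures, comparing KIF5A with a transcript that was evenly distributed on your panel, and co-staining for tau and MAP2 to see which processes contain it. Expect a higher KIF5A-to-reference ratio in neurites, even if most copies remain in cell bodies. Then test whether its 3′UTR localises a reporter.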